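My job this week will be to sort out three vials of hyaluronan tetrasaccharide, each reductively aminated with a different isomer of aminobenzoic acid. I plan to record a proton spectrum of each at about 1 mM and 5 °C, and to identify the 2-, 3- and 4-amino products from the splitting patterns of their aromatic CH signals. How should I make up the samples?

This family of compounds makes me stop and think about pH. With the 2-amino label on the tetrasaccharide, restraints involving both the aniline NH and the amide NH of the opened GlcNAc are best collected at pH 9.4 and 5 °C. If I wanted couplings from that pair, my habitual pH 6 would be the wrong choice.

However, everything I need here comes from the four protons attached to the carbons of the aromatic ring. They don't exchange with water under these conditions, so the behavior of the NH signals has no bearing on the identification. The 4-amino product should show two apparent doublets of two protons each. The 2-amino product should show roughly two doublets and two triplets. The 3-amino product should stand out through one narrow, almost singlet signal from the proton between its substituents.

I'll make up all three at pH 6 as usual, record the 1D spectra, and label the vials from the aromatic patterns.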